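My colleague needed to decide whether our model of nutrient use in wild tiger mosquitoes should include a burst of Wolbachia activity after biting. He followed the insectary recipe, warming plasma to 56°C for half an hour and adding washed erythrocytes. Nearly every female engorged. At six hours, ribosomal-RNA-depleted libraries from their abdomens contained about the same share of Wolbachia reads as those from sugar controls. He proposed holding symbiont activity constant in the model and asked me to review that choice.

The half hour at 56°C is the detail that matters. Wild females drink unheated blood, whose components can keep working in the gut for hours. In this species, heating plasma can erase the early rise in Wolbachia transcripts, so a flat result could occur even if biting does cause a burst. Good engorgement cannot settle the question.

For now, he should write, "No change was detected six hours after a meal containing heat-inactivated plasma." To inform the model, he should divide each donor's fresh plasma, heat one portion, and combine each 1:1 with the same erythrocytes. Both meals and sugar should be fed together, starting with four pools of five abdomens each, sampled at six hours and later.

He should calculate Wolbachia reads per million host-mapped reads and estimate all three pairwise differences with confidence intervals. Unheated versus sugar belongs in the model, while unheated versus heated measures what the recipe changed. Support for this effect comes from a single population and time point, so the model needs his own estimate.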